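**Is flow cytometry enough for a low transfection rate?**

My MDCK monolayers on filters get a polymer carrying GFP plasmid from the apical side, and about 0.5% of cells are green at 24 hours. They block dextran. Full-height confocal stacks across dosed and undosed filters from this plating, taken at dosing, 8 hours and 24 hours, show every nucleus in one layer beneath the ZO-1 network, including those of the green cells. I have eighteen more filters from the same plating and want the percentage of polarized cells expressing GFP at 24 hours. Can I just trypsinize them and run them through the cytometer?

**Best answer**

Yes, flow cytometry is appropriate here.

A rate this low becomes hard to interpret when unpolarized cells are sitting on the monolayer, as can happen in primary cultures. They may take up the dose readily, dextran tests don't reveal them, and trypsin mixes them with everything else. You would then have to place each positive in orthogonal views, count the two populations separately, and use undosed filters, earlier samples and washes to see whether the upper cells had been expelled from the sheet.

Your stacks already show a single layer of nuclei under the junctions, green cells included, from dosing through harvest. There is no second population to separate, so use the ordinary procedure.

1. Confirm that each filter is still sealed, since a leak would let the polymer reach the basolateral side.
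2. Rinse both chambers with calcium-free PBS and add trypsin to both. Check that the membrane is cleared, because a partial harvest may be unrepresentative.
3. Quench the trypsin, strain the suspension and add a viability dye.
4. Gate on cells, then singlets, then live cells.
5. Set the GFP gate with cells given the polymer and a nonfluorescent control plasmid. This deserves the most care, because a little autofluorescence matters at 0.5%. Keep that gate for all samples.
6. Collect at least 100 positive events per filter for about ±20% relative counting precision. At your rate, that means around 20,000 live singlets. Collecting four times as many halves the counting error.
7. Calculate 100 × GFP-positive live singlets / all live singlets, and show the control background beside it. If a sample has no positives among N cells, give 300/N percent as its approximate 95% upper limit.
8. Summarize the variation between filters, noting that they came from one plating.

Report the result as the percentage of monolayer cells expressing GFP at 24 hours.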